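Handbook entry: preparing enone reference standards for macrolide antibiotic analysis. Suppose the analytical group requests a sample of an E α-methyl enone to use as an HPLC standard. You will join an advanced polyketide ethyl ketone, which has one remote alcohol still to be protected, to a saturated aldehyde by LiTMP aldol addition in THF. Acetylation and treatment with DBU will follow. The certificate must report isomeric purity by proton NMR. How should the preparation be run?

The usual approach is to let the enolate warm freely and trust DBU to deliver the E alkene later. However, the elimination cannot be counted on to do that. With complex ketones and saturated aldehydes, LiTMP enolization above −30 °C leaves about a quarter of the final enone as Z, whereas warming only to −50 °C gives excellent E selectivity. Examples are few, so that fraction is approximate, and the cause is unknown.

1. Protect the remote alcohol as a silyl ether. An acetate or carbonate there leads to degradation during the aldol step.
2. Fit an internal temperature probe. Neither recooling nor extra DBU has been shown to repair an overshoot, so you need to prevent one.
3. Starting with a small portion of ketone in THF at −78 °C, add LiTMP (2 equivalents) dropwise. Stir for 30 minutes, then warm to −50 °C for 20 minutes. Watch this stage most closely, because it can decide the final geometry.
4. Recool to −78 °C and add the aldehyde (1.5 equivalents) dropwise. After 2 hours, quench with aqueous bicarbonate and chromatograph, pooling the diastereomers.
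5. Make the leaving group with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes. Quench with pH 7 buffer and purify.
6. Eliminate with DBU (35 equivalents) in THF overnight at room temperature, and quench with pH 7 buffer. Record the crude NMR before purification can alter the ratio. Expect roughly 60% overall on a small scale.
7. Because the substrate is new, carry a second portion alongside, changing only the enolate warming to above −30 °C.

If both portions give clean E, temperature matters little over that range. If they give similar mixtures, examine the substrate and elimination conditions, remembering that −50 °C might already be too warm. If the warmer portion contains more Z, make the cold schedule compulsory for every lot of the standard.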